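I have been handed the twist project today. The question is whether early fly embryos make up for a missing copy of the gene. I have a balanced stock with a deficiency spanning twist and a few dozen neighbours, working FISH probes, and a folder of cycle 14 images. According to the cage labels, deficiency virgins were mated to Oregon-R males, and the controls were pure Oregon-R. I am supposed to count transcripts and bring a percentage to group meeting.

What differs between these two sets of embryos? Copy number does, but so do the mothers. One set developed from eggs built by females with a half dose of dozens of genes. It is no protection that twist is transcribed zygotically, because maternal products control that transcription. If those eggs push it upward, I could report full compensation when the embryo recovers only part of the loss. Counting more images would just tighten the interval around a biased answer.

So the main thing I need is a new cross, with the deficiency coming from the father. Here is my order of work.

1. I will look up the breakpoints and flag deleted genes involved in oogenesis or maternal patterning.
2. I will mate deficiency males to Oregon-R virgins. These embryos and the controls will have the same kind of mother, so this comparison gives my headline number.
3. I will rerun the existing direction in parallel, with the same staging and staining, and identify one-copy embryos by their single transcription site per nucleus. Any key enhancer mutants will need both directions too, since sticking to one can leave all the absolute ratios biased.
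4. For each direction, I will divide the one-copy mean by the two-copy mean to get R. The fraction recovered is 2R − 1, so 0.75 would mean half. I will bootstrap whole embryos for intervals on each ratio and their difference.
5. If the ratios agree closely enough for our question, direction matters little. Otherwise I will show both and rely on the paternal one.

Could I skip the cross? Two-copy siblings cancel a maternal effect only if it scales both classes equally. A protein-null allele that still makes mRNA should give about 0.5 if compensation needs feedback, but it can pass that check with a maternal effect present.

The evidence for this bias comes from one gene and one deficiency, and the balancer may contribute, so I have to measure it in my own stock. Until then, anything from the folder is provisional.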